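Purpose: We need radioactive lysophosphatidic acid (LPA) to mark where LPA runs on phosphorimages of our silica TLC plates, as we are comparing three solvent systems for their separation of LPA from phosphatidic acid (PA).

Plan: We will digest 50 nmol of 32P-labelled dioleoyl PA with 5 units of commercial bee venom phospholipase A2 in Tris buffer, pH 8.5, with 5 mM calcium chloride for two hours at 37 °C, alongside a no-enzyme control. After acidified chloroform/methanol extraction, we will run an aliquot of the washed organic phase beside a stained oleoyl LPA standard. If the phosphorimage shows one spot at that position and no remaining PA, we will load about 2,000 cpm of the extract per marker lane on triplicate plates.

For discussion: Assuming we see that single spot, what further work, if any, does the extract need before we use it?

The phosphorimager sees only the phosphate label, which makes the demands on this extract quite modest. Phospholipase A2 removes the sn-2 chain from dioleoyl PA and leaves labelled 1-oleoyl LPA, the same species as our standard. It also releases up to 50 nmol of oleic acid, but that is invisible on the image, and the share in each marker lane should be too small to disturb a much more polar lipid.

The calcium deserves a thought because, as well as activating the enzyme, it binds phosphate headgroups, and calcium salts of PA and LPA can streak or lag on silica. That could matter when comparing solvents. However, acidification protonates the lipids and sends the calcium into the aqueous phase, along with the Tris, and the wash removes more of both. A compact spot level with the standard would be good evidence that this has worked.

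Bee venom phospholipase is a sturdy enzyme, so a trace might survive extraction, perhaps with some melittin from the commercial preparation. Surviving activity could make extra LPA if we were adding the extract to samples containing PA. Here it goes into its own lanes with its substrate already used up, and any peptide binding strong enough to hold back the LPA should show up on our check plate as a tail or as counts at the origin.

The alkaline incubation and acid extraction can also encourage the remaining chain to move between glycerol positions. We expect mostly the 1-acyl form regardless, since it is the more stable isomer, and ordinary LPA undergoes the same exchange. If one solvent system resolves a minor second isomer, that is still a fair picture of where LPA runs. Nor are we likely to mistake undigested PA for product, because the no-enzyme control shows where the starting material sits.

If we see that single spot, we can be confident that the extract needs no further work. We should load about 2,000 cpm per marker lane and run the triplicate plates as planned.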